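A tube of rabbit serum can come out of the freezer and block parasite growth about as well as it did when first tested. Yet new rabbits, given the very same vaccine, may produce antibodies of quite different potency. No one knows why, and retesting the old tube would never reveal it.

Chemists meet a similar surprise when calculating how the rings of excited molecules respond to a magnetic field. One method can pass its own quality checks and put a ring in one class, while a second puts it in another. In each field, consistency hides a dependence on something that was never varied.

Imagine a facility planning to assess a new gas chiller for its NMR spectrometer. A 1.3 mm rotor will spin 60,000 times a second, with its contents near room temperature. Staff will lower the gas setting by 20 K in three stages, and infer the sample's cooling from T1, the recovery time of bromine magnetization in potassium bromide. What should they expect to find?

They will probably get a tidy curve. But their one thermometer, like one cohort or one calculation, cannot reveal its own bias, and they might credit the chiller with cooling that never reaches the sample.

T1 can overstate a temperature change by half while agreeing with the dial. A second thermometer in the same salt, the bromine signal's frequency, can give readings about 10 K away. The explanation is unknown and laboratories' experiences are mixed, which makes a local check necessary.

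Staff should take both bromine readings at every setting, then repeat with sealed pure methanol, whose two peaks move apart on cooling. Spinning speed and gas flows must stay the same. If either bromine method supports methanol's change within 1–2 K, the methanol figure is the one to report.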